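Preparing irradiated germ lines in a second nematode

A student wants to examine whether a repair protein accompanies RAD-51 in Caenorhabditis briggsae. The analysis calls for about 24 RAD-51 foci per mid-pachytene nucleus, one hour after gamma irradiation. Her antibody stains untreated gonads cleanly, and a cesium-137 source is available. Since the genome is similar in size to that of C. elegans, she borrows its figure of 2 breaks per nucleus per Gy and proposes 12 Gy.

The borrowed figure counts breaks, whereas the student's target counts foci. Even in C. elegans, the two are not interchangeable. An hour after exposure, wild-type mid-pachytene nuclei gain about 0.7 foci per Gy, roughly a third of the predicted yield. Her dose would give only about 13 foci in that species, including endogenous ones. Fewer breaks may form than assumed, or some may be repaired rapidly or without RAD-51.

The C. elegans values rest on one laboratory's work, and findings from others are mixed. They can suggest where to begin in C. briggsae, but the student must measure the response herself.

1. Make a first estimate from the C. elegans focus relation, dose in Gy ≈ (target − 5) / 0.7, which applies from about 10 to 30 Gy. For 24 foci it gives 27 Gy, more than twice her proposal.

2. Run a pilot that reaches well beyond this estimate, such as 0, 10, 20, 30 and 45 Gy. Use synchronized young adults, fix at one hour, and include at least six gonads per dose over two biological replicates.

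3. Score only mid-pachytene, since the response depends on stage. Omit intensely stained apoptotic nuclei.

4. Collect three-dimensional stacks at 0.2 micrometer intervals and deconvolve them. Where foci run together, divide the length of the track by the mean diameter of one focus.

5. Read the dose for 24 foci from the resulting curve and confirm it in an independent batch. Report the values as foci. A count far below the calculated break number does not in itself mean the antibody failed.

6. If location matters, trace the axes, divide them into thirds and compare with untreated animals. In C. elegans, the usual enrichment in the outer thirds persists through 30 Gy but largely disappears at 60 Gy, so a generous excess can change the pattern being examined.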